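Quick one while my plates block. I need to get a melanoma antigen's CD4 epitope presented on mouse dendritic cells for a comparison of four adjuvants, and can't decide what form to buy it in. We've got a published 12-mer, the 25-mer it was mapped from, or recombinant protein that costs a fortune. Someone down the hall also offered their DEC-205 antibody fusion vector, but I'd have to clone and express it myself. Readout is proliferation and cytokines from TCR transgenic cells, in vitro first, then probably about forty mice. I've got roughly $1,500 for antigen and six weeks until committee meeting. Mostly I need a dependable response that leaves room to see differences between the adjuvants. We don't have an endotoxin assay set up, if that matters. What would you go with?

Buy the 25-mer. It generally needs processing, which favours presentation by dendritic cells, and it fits your budget and deadline.

1. Order 10 mg at 95% purity or better today, with vendor endotoxin testing, since contamination could blur adjuvant differences. Expect two to three weeks.
2. Add a few milligrams of the 12-mer as a positive control and fallback.
3. Titrate from 0.001 to 10 micromolar in vitro and choose a roughly half-maximal dose.
4. Pilot 2, 10 and 50 micrograms in a few mice, then use a submaximal dose, including a peptide-only group. Transfer about 100,000 labelled transgenic cells, and compare numbers and cytokines around day 5 to 7, because dye dilution saturates easily.

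Protein or the DEC-205 fusion would only be worthwhile for later questions about uptake or targeting.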